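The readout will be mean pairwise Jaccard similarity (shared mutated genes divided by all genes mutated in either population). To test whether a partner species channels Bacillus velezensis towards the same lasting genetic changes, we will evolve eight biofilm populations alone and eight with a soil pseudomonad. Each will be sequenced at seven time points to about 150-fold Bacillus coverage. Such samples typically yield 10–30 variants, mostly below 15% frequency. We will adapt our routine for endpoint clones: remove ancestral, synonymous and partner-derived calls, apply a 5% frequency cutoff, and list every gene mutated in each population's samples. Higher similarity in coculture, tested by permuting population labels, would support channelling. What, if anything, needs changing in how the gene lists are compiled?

The claim concerns lasting changes, so what matters is how a mutation gets onto a list and whether it can ever leave. Ancestral and synonymous calls are removed, as are partner-derived calls that could otherwise create shared genes only in coculture. Coverage is comparable between treatments, and permuting whole populations respects the dependence among pairwise scores.

At 150-fold coverage, a 5% call rests on seven or eight reads. Most variants lie below 15%, so many will be near the detection limit, and they may subsequently rise, linger or disappear. The routine treats these fates identically. That was harmless for endpoint clones, whose mutations had necessarily survived to the end. Applied across seven population samples, it permanently lists any gene seen once, and Jaccard similarity weights it as heavily as a fixed mutation.

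Could this change the answer? Suppose two populations share four of their five lasting mutated genes, giving a similarity of 4/6, or 0.67. Adding thirty private, transient genes to each reduces that to 4/66, or 0.06. Conversely, recurrent short-lived mutations could raise similarity without any shared lasting change. The partner may alter Bacillus population size and lineage turnover, so these effects need not cancel between treatments. Permutation could then correctly detect a difference that has little to do with the hypothesis.

Simply raising the cutoff would still admit lineages that rise and then vanish, while using only the endpoint would admit brand-new variants. The time series can distinguish both from persistence.

I would therefore compile the lists from variant trajectories before collapsing to genes. Keep the existing filters, but include a gene only if the same variant exceeds 5% at both of the final two time points, fixing that rule before comparing treatments. Report list sizes alongside the similarities, since short or unequal lists affect the score, and run the permutation test as planned.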